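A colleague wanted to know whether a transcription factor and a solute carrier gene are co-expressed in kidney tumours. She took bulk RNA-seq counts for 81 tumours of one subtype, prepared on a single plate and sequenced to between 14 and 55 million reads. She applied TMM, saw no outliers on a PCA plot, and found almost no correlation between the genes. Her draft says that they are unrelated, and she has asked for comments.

That conclusion is premature. TMM gives each tumour one factor, so genes that outpace or lag library size can keep opposing trends, masking a real association. Matching trends can equally create one. Neither PCA nor using one plate rules this out.

She should correlate each normalized gene with log filtered raw library size, expecting about 95% of Spearman values inside ±2/√81, or ±0.22, and plot her pair against it. If dependence appears, she should fit a separate regression on log library size for each gene and recompute the correlation from the residuals, checking that known co-expression survives.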